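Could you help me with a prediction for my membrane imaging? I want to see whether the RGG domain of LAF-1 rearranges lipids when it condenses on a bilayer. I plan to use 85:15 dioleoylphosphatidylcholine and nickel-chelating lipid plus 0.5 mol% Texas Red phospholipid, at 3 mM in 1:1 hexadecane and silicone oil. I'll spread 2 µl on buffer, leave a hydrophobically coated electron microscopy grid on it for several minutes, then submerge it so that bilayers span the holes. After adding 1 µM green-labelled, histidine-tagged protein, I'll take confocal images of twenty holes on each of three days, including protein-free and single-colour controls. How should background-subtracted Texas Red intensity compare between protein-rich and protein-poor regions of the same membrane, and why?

Let's follow the Texas Red. We start with it in oil, from which it joins the monolayers that meet across each hole. Some stays on the grid or in the oily rim, but that affects overall brightness, which cancels when we compare regions of one membrane.

Some hexadecane also stays between the leaflets. Could it sort the probe? Oil lenses can give bright spots, but those should also appear without protein. Dispersed oil would have to differ substantially beneath condensates and carry the probe with it. Since our charged probe stays at the water interface, oil is more likely to adjust the contrast than create it, although the exact value may differ in an oil-free bilayer.

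Next, protein binds the nickel lipids and condenses, crowding the headgroup region. The bulky dye can diffuse away into protein-poor membrane, while probe in an uncovered opposite leaflet largely stays put.

Finally, we collect photons. Green bleed-through or energy transfer would add red signal, while short-range nickel quenching could somewhat exaggerate a loss.

So we expect Texas Red to be dimmer in protein-rich regions, roughly by tens of percent, mainly through exclusion from the crowded layer. Where condensates cover both faces, the deficit should be about twice that under a single condensate.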